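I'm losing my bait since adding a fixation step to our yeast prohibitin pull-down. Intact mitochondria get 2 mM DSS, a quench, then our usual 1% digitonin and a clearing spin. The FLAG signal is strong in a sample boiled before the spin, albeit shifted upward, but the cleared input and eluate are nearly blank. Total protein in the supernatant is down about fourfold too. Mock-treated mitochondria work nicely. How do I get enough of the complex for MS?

You are most likely over-cross-linking the mitochondria, so digitonin can no longer release the complex and it pellets in the clearing spin. The fourfold drop in soluble protein fits that, and the strong signal before the spin shows that FLAG is still detectable.

1. Blot equal proportions of total, supernatant and pellet to confirm where the bait goes.
2. Titrate fresh DSS at 0, 0.05, 0.1, 0.25 and 0.5 mM, holding mitochondria at 1 mg/ml in amine-free buffer. Try 30 minutes on ice, then quench with 50 mM Tris for 15 minutes.
3. Choose the highest dose that gives some shifted bait while keeping soluble recovery near the mock. Check capture too, since DSS can modify the lysines in FLAG.
4. Scale up that condition, starting with 1 to 2 mg mitochondria per replicate and an identically treated untagged control.

If recovery remains poor, try 1% dodecyl maltoside. For material already fixed, heat in 1% SDS, then dilute at least tenfold into Triton buffer before capture. This keeps mainly covalently attached partners and may rescue only part of the pellet.

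Digest on the beads to avoid elution losses. Should no dose work in intact mitochondria, cross-link the digitonin extract or the purified complex instead, accepting that the most transient partners may already have gone.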